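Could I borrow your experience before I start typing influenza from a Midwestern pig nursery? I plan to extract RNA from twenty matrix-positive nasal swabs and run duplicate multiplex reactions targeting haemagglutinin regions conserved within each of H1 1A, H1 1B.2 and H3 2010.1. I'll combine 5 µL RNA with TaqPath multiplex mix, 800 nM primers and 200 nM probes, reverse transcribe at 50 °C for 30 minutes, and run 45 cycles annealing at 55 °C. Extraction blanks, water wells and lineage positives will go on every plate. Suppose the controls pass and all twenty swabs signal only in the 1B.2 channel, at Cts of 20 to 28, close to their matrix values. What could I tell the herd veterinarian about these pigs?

It helps to follow the viral RNA from the nose to the well. It sits within virions and shed cells on the swab, is released into lysis buffer that inactivates nucleases, and is most vulnerable while waiting as an eluate. Serious degradation between the matrix and typing tests would delay the haemagglutinin signal, so Cts of 20 to 28 close to the matrix values show that it arrived in good condition.

Once copied into cDNA, it meets all three primer and probe sets at 55 °C. Could another lineage be mistaken for 1B.2? Both primers and the probe would have to bind a substantially divergent haemagglutinin almost as efficiently as their own target. Your concentrations are ordinary, and mismatched amplification would usually be late or weak. With matching Cts and lineage controls signalling in their proper channels, misassignment is unlikely.

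A rare second lineage would meanwhile compete with abundant 1B.2 for reagents, or might escape through primer mismatches. You cannot exclude a minor coinfection, but a dominant untyped virus should make the matrix Ct clearly earlier than the typing Ct, which you would not be seeing.

You could tell the veterinarian that all twenty pigs have influenza A of the H1 1B.2 lineage, the human-seasonal-derived delta group, at levels consistent with active shedding, with no H1 1A or H3 2010.1 detected. It is very likely the predominant lineage in the sampled nursery group. Sequencing a few of the strongest swabs would add the neuraminidase subtype and the finer clade for vaccine matching.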